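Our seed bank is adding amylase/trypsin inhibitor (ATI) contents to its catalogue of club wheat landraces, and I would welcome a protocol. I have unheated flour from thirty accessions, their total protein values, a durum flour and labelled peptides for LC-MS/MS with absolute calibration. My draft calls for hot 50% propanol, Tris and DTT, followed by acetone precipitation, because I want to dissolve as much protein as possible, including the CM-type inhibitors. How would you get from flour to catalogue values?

Use ammonium bicarbonate at room temperature as your extractant. It will probably give more summed ATI than your draft procedure. Dissolving gluten makes bulk yield look impressive, but ATIs are salt-soluble and account for just a few percent of the protein. The propanol and acetone route tends to fall short on 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, and you should expect similar recovery of CM2, CM16 and CM17 either way. Your standards compensate for ion suppression and cannot restore lost protein.

1. Weigh out 50 mg of flour and extract it for 30 minutes with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. Centrifuge, save the liquid and repeat.

2. Combine both supernatants and dry them under vacuum.

3. Take up the material in equal volumes of Tris buffer, pH 8.5, and 1-propanol. Add the labelled peptides, reduce and alkylate, then dry again and digest with trypsin overnight.

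4. Inspect peptide specificity by hand, because wheat databases contain redundant entries. Obtain 0.19 by subtracting the moles of a 0.53-specific peptide from the moles of peptides common to both.

5. Run the durum as an identification control. It should show little or no 0.19, CM1, CM17 or the chymotrypsin inhibitor WCI.

6. Multiply each ATI's nanomoles in the entire extract by its mass in kDa, and divide by the flour weight in milligrams. Sum these mg/g values, and also list ATI per total protein.

The advantage of bicarbonate is not seen in every laboratory, so first put a few contrasting accessions through both procedures in replicate. Compare each ATI, especially the dimeric ones. If a gap appears, assay the acetone supernatant and re-extract the flour residue, since solubilisation, precipitation or digestion could be responsible.

Finally, use one procedure for the whole collection and name it in the catalogue. Even bicarbonate has not been shown to recover everything.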